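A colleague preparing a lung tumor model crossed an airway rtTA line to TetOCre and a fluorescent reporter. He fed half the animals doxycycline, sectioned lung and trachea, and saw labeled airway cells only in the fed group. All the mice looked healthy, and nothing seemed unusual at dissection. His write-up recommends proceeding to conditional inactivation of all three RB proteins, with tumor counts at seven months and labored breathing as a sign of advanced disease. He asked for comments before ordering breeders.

The work shows that airway recombination depends on doxycycline, but it says nothing about the rest of the animal. A Cre transgene can be active in places that the rtTA promoter would never suggest. Pax8rtTA;TetOCre is the cautionary case, because its thymic epithelium recombines without drug while its oviduct looks clean. Combined with RB family inactivation, that produces a thymus large enough to kill by restricting breathing. In a lung project, such distress could easily be blamed on tumors.

The evidence for that leak is narrow, and it may not carry over to this cross. He can find out as follows.

1. He should rebuild the tissue list from three questions: where is the promoter active, where has leak been reported, and where could RB family loss cause disease? Thymus belongs beside lung and trachea.
2. He should assign about six reporter mice to doxycycline and six of the same age to no exposure at any time.
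3. He should harvest every listed organ from both groups. The unexposed thymus is the critical sample, since label in a fed animal could be either induced or spontaneous.
4. He should co-stain thymic sections for keratin and divide the number of labeled epithelial cells by the total number of epithelial cells. A homogenate consists mostly of thymocyte material and could look falsely negative.
5. He should give each organ its own verdict. The unremarkable dissections count for little, because a reporter marks cells without making them multiply.
6. If thymic label appears, he should pilot the tumor genotype with and without doxycycline. That means observing breathing, euthanizing distressed animals, and comparing thymus weight and histology with Cre-negative littermates out to seven months.
7. If the pilot reveals overgrowth, he should bring the endpoint forward or validate a different driver. Cutting the dose cannot stop drug-independent recombination.

The large breeder order should wait for the thymus sections.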